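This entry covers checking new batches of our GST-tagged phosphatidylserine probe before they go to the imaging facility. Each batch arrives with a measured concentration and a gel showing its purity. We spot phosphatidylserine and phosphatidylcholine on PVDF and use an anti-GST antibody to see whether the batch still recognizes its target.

1. Dry the spots for 30–60 minutes to remove solvent.
2. Add probe at 1–5 µg/mL to fresh 3% BSA in PBS with 0.1% Tween 20, because stale buffer can cause failure.
3. Put the unblocked membrane straight in and rock for 1.5 hours at room temperature. Blocking beforehand can abolish the signal and make a good batch fail.
4. Wash away unbound probe and detect the tag.
5. Since supporting evidence is sparse, compare both blocking orders once using a trusted batch, with equal probe times and one exposure.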